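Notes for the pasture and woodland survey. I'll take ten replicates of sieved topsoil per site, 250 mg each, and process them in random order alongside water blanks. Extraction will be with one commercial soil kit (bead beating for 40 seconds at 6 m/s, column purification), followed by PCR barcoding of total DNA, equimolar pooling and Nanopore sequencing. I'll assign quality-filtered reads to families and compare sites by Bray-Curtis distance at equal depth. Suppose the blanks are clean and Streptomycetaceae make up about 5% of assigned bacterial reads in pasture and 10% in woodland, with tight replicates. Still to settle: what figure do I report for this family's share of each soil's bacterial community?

To turn a share of reads into a share of the community, I need each cell to contribute about equally to the data. That works best for easily lysed vegetative bacteria with moderate GC content and similar genome sizes, so I have to ask whether streptomycetes fit that description.

In soil, many persist as small, thick-walled spores. Forty seconds of bead beating should open mycelium reasonably well, but can leave a substantial fraction of spores intact, to be discarded with the debris. As a rough illustration, if this family lysed half as efficiently as everything else, readings of 5% and 10% would correspond to about 10% and 18%. A more heavily sporulated pasture population could also produce part of the site difference. Clean blanks and tight replicates would reveal none of this, because the loss repeats in every tube.

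The DNA that does emerge is around 72% GC. Long PCR of mixed genomic fragments tends to disfavour such templates, and the penalty compounds. A 5% lower amplification factor per cycle roughly halves representation over fifteen cycles. Equimolar pooling and equal depth only balance the samples against each other.

Counting assigned reads pushes the other way. Streptomycete genomes are roughly 8–10 Mb, about twice the size of many other bacterial genomes, and they are well represented in databases while much soil DNA goes unassigned. That could inflate their share twofold or more, and I have no reason to assume it cancels the losses.

I would report 5% and 10% only as Streptomycetaceae's share of assigned bacterial reads under this protocol. Their share of either community cannot be determined from these data, and even the twofold contrast is provisional. To get closer, I would re-extract the pellets with further beating, spike both soils with counted spores, sequence a subset without PCR, and estimate abundance from single-copy marker genes.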